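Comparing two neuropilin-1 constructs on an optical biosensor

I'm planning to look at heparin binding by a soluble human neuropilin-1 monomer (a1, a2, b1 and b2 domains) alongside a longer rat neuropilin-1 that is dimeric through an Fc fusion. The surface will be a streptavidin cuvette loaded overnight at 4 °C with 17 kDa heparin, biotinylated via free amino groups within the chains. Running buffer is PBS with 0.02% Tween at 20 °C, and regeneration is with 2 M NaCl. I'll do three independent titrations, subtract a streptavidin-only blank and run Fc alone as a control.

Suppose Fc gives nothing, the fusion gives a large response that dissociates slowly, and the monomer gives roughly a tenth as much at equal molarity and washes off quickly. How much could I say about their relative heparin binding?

I'll start with the heparin that ends up on the surface. Could biotin within the chains cover sites that the monomer needs? Free amino groups are scarce in heparin, because most glucosamines are N-sulfated or N-acetylated. A 17 kDa chain has roughly 28 disaccharides and probably only one or a few biotins, leaving long sulfated stretches open. To explain a tenfold gap, those few attachments would have to remove most monomer sites while sparing the fusion, which uses the same b1b2 region. That seems unlikely, and blocking sites would mainly reduce capacity without speeding release from those remaining.

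Next I follow the protein onto the surface, where the instrument reports mass. The monomer is roughly 70 kDa and the dimeric fusion roughly 250 kDa, so equal numbers of bound molecules would already give a three- to fourfold difference. The tenfold response therefore means only about three times as many bound molecules, although each has two b1b2 units. Mass explains much of the amplitude, but it cannot explain the slow dissociation.

During washing, a monomer that lets go is usually lost, whereas a dimer can hold on with one arm while the other rebinds. That avidity can slow dissociation by orders of magnitude, easily enough to account for the difference. The blank and the silent Fc control exclude binding to streptavidin or through the tag, but not the effect of Fc pairing two neuropilins.

I could therefore say that both constructs bind heparin, and that the dimeric fusion binds this surface more strongly and stably, most likely through avidity. I could not call that a tenfold affinity difference, or assign it to species or the extra domains. To compare intrinsic binding, I would test the same rat ectodomain as a monomer, or the human fragment as an Fc dimer, and report the present fusion's affinity as apparent.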